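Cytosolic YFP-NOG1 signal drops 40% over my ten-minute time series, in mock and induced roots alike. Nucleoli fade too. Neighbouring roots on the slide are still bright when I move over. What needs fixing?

Your light dose needs reducing, because this is almost certainly photobleaching. Both compartments fade, treatment makes no difference, and roots outside the illuminated field stay bright.

I'd make these changes in order:

1. Take fewer images. One every 60 seconds is usually enough for relocalisation. Use a single plane or three to five slices, and find and focus on roots with transmitted light.
2. Lower the 514 nm laser power. Start at a quarter of your current setting and use a HyD or GaAsP detector if available.
3. Collect more of the emitted light. Open the pinhole to 1.5 to 2 Airy units and set detection to about 520 to 580 nm, if your other fluorophores allow it.
4. Shorten each scan. Try 512 by 512 pixels, a dwell time near 1 µs and no more than two averages. Avoid unnecessary zoom, which concentrates the dose.

Test the settings on a fresh mock root, aiming for less than 5 to 10% loss over the series. If it still fades, image another root only at zero and ten minutes. Bleaching follows the number of exposures, so the loss should largely disappear. Any that remains could be focus drift or root growth, in which case the nucleoli will also change in outline. Letting the mount settle for five to ten minutes and taking a short stack should handle that.

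For analysis, use the background-subtracted cytosolic/nucleolar ratio in each cell, keeping the nucleoli unsaturated, and compare with mock roots imaged identically. This largely cancels mild bleaching. You can treat your existing series the same way for a preliminary look, but I'd repeat them, since a 40% loss could hide a modest shift and that much light may stress the cells.

If the cytosol is too dim at gentler settings, image a fresh root once at each time point, staggering the inductions. You lose the single-cell traces but avoid cumulative bleaching.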